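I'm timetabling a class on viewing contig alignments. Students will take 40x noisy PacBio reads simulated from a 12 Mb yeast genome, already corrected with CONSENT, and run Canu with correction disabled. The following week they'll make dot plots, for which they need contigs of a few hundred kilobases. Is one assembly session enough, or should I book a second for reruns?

Whenever an outside tool stands in for a built-in step, I ask whether the later steps will accept its work. They can be stricter than it is, which is probably why CONSENT-corrected reads can fall apart in Canu. On real reads from a genome of around 100 Mb, NGA50 can sink to tens of kilobases, too short for your plots.

That severe loss belongs to larger genomes, however. With simulated reads from 12 Mb at your coverage, this route comes close to full Canu, and you can expect an NGA50 of roughly 0.8 Mb. Your students need only those contigs, and aren't choosing a pipeline for anything bigger.

Book one session, hand out the corrected reads, and go on to dot plots the next week.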